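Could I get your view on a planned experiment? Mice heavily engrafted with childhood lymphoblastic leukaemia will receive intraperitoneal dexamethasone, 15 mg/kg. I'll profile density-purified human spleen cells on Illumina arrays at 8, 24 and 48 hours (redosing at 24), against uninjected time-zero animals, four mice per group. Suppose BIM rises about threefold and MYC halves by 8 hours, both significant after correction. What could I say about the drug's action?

Let's draw what separates our groups: dexamethasone, an injection and eight hours. Could handling or time of day explain the changes? Both alter corticosterone, which acts on the same receptor. But we're giving 15 mg/kg of a far more potent, longer-lasting agonist, and the baseline cells already live with daily corticosterone swings. Those would have to rival a large drug dose to produce our result, which is unlikely. A vehicle group would measure that small contribution.

Next, are we comparing the same cells? Density purification loses dead cells and retains some mouse cells. With heavy engraftment, though, our preparation should be overwhelmingly human blasts, and eight hours generally precedes extensive killing. Tripling BIM through selection alone would require a major population shift. We should worry more about survivor bias at 24 and 48 hours.

So we can say that dexamethasone raises BIM and lowers MYC transcripts in this leukaemia in vivo within eight hours. That fits the established glucocorticoid receptor response, with BIM promoting apoptosis and MYC loss favouring growth arrest. We would need further experiments to show that either gene is a direct receptor target here, or that its change is required for killing.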